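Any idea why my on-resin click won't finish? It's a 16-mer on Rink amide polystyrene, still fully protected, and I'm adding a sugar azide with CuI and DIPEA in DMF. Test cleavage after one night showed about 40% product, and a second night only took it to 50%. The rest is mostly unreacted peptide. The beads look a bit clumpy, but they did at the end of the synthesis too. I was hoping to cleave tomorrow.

Most likely the peptide has aggregated on the resin, leaving some alkynes inaccessible. The clumping since synthesis fits that. Oxidized copper is the next suspect, especially if the second night used the same solution.

I'd give it one more round tonight that addresses both:

- Wash with DMF, swell in DCM, then soak for 30 minutes in 0.8 M LiCl in DMF to loosen the aggregates. Rinse well with NMP.
- Add three equivalents of fresh azide, one to two of CuI, two of sodium ascorbate and ten of 2,6-lutidine or DIPEA in degassed NMP with 20% DMSO. The CuI should be off-white.
- Shake under nitrogen at 40 to 50°C, staying at room temperature if Fmoc is still on.

Test cleave a few beads after three hours if you can. If you want the cause, also treat a pinch with fresh reagents in plain DMF. Similar improvement there means the catalyst was the problem.

Before cleaving, wash out copper with 0.5% sodium diethyldithiocarbamate and 0.5% DIPEA in DMF until the washes are colorless, then with DMF and DCM.

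Cleave tomorrow either way. If conversion is still incomplete, precipitate and desalt the peptide, then finish in aqueous DMSO with copper sulfate, THPTA and ascorbate. That is often easier than separating the two peptides, which can elute close together.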